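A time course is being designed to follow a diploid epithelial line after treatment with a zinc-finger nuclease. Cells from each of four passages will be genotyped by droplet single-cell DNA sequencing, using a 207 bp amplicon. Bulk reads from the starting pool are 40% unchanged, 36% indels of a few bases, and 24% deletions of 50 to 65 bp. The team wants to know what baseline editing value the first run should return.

Follow an allele from cell to genotype. It must bind both primers, survive amplification and library preparation, and pass calling filters, typically ten reads and a 20% allele fraction. Copying over the bulk rate because the primer sites survive checks only the first requirement. Deletions beyond about 40 bp can be lost later, possibly because products under roughly 170 bp are recovered poorly. Here they measure 142 to 157 bp.

Let S and D be the bulk frequencies of small indels and long deletions, and let r be the probability of calling a long deletion. If missed alleles count as unedited, the reported rate is S + rD.

Expecting 60% amounts to assuming r = 1. Until r is measured, set it to zero, giving a planning baseline of S = 36%. A fall from 60% in bulk to that level would therefore not establish that edited cells were dying out.

Support for this bias is narrow, and r has no established value. Estimate it by running both assays on one passage and dividing the single-cell long-deletion frequency by D.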